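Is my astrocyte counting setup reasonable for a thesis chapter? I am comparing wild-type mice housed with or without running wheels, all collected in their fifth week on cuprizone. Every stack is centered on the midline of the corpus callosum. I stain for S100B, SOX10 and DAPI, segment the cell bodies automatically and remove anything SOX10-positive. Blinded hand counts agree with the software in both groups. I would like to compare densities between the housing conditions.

Yes, go ahead. S100B becomes a poor counting marker in the lateral corpus callosum, where it can leave roughly a third of astrocytes unlabeled. Your stacks all come from the demyelinating midline, where it labels nearly every GFAP-positive cell, so that concern gives you no reason to switch. You have also excluded oligodendroglia and checked the scoring.

Keep the field position fixed, divide each mouse's count by its sampled volume, and compare the groups using mice as replicates. Report the outcome as the density of S100B-positive, SOX10-negative astrocytes at the callosal midline.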